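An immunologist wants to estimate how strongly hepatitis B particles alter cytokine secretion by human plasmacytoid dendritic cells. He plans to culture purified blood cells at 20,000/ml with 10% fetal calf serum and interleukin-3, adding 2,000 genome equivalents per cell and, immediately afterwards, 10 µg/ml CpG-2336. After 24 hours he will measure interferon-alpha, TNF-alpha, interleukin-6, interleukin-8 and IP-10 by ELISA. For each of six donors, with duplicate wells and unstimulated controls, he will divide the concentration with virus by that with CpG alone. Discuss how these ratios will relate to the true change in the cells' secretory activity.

Each ELISA responds to the cytokine accumulated over 24 hours, which depends on the number of living cells, their output and any loss from the medium. With equal seeding and volumes, donor differences in absolute output largely cancel. If the virus did nothing, the ratios would lie near one unless something else differed between the wells.

Cell death is one candidate. A ratio of 0.5 could arise without altered secretion, but about half the cells would have to die early, before releasing most of their cytokine. Hepatitis B is not directly cytolytic and does not productively infect these cells, while interleukin-3 and serum support survival over this short period. Background death is shared by both arms. Substantial extra death is therefore unlikely, and an endpoint live-cell count would confirm this.

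The particles might also soak up CpG, mimicking suppression. However, 10 µg/ml is roughly 1.5 µM, or 10^15 molecules per ml, against 4 × 10^7 genome equivalents per ml. Even with a thousandfold excess of subviral particles, each would have to bind around ten thousand oligonucleotides to remove half the stimulus, which is implausible.

Finally, CpG-independent secretion could partly hide a change, most plausibly for interleukin-8. If background supplied a fifth of the signal, halving the induced portion would give 0.6 instead of 0.5. The unstimulated wells reveal this and allow its subtraction, and it should be negligible for interferon-alpha.

The ratios should therefore track the true change in cumulative secretion reasonably well, provided that samples are diluted into each assay's range. A ratio of 0.6 means about 40% less cytokine secreted with the virus preparation. A fall in IP-10 may partly follow from reduced interferon signalling, but it is still a real change in secretion.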